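A late look at a mouse kidney tubule could persuade you that trypsin barely activates its sodium channels. In fact, the current can peak within minutes and then sag, probably because channels are degraded. Whoever waits for a plateau records only what is left of the response.

Bacteria that make the brown pigment pyomelanin can mislead in a similar way. Its precursor can peak at the first tint and be almost gone from a dark culture, probably through oxidation, so a late extract suggests the wrong pathway. In both cases, the evidence disappears while the experimenter waits.

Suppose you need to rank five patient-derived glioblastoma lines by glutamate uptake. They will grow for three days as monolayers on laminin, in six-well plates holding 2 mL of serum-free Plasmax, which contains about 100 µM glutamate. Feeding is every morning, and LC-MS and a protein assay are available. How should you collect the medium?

Each feed starts a process that may finish unobserved, and once a supply is gone, slow consumers catch up with fast ones. Feeding corresponds to adding trypsin, and next morning's medium to the dark culture. Here, however, there is no peak to catch. You need a slope, and therefore several samples.

These monolayers can clear their glutamate in about 3 hours, leaving some 21 hours near zero. A 24-hour sample then reports what you supplied, understates the rate about eightfold or more, and gives every line the same consumption. Laboratories differ on this, so check each line.

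1. Sample at 0, 0.5, 1, 2, 3, 6 and 24 hours after feeding, alongside cell-free wells.
2. Fit only the early linear decline, corrected for cell-free changes.
3. Confirm that several fitted points lie well above the detection limit. Otherwise, sample earlier or use more medium.
4. Multiply the fall in µM per hour by the volume in mL, and divide by mg of protein, to rank the lines in nmol per hour per mg.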